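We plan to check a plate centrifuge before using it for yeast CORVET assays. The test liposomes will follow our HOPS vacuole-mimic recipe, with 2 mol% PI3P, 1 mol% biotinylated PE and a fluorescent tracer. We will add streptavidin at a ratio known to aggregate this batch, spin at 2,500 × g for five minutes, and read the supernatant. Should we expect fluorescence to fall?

Yes, if the centrifuge does its job. Reusing a lipid recipe can mislead when the new bridging protein needs more of some ingredient than the original did, because a shortfall then looks like complete inactivity. Yeast CORVET is such a protein. It tethers poorly at the usual 1–2 mol% PI3P and needs about 10, substituted for PC within the complete dilinoleoyl vacuole mimic.

That problem requires a bridge that depends on PI3P, and this run has none. Streptavidin joins liposomes by binding biotin, so there is no PI3P threshold to miss. Use the 2 mol% liposomes as planned, include wells without streptavidin, and calculate the pelleted fraction as one minus the ratio of supernatant fluorescence after spinning to that before.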